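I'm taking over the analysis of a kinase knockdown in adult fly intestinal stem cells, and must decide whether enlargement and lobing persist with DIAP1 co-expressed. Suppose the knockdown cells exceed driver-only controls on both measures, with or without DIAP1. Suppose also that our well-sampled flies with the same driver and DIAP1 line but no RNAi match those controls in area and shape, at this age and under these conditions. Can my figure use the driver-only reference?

I would worry if our DIAP1 line enlarged cells by itself, as one line does in these stem cells. Since larger cells also have more convoluted outlines, both apparent defects could then come from the inhibitor stock.

Here, though, our own DIAP1-only cells match the ordinary controls on both measures, with good sampling under the relevant conditions. The two baselines are the same, so either gives the same answer. I'll use the driver-only reference, show the matching group beside it, and report that enlargement and lobing persist with DIAP1.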